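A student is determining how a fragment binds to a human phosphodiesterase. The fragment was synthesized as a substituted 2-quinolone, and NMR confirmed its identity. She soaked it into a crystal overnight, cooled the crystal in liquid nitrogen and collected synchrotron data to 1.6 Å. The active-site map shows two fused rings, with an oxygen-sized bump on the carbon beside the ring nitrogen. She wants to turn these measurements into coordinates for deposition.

The usual approach takes connectivity from the synthesized compound, and its flaw is that refinement cannot correct that connectivity if the compound has changed. Whether this matters follows from how the data form.

1. Diffraction amplitudes reflect electron density averaged over the illuminated molecules and the exposure. They therefore describe whatever was present in the beam.

2. Refinement minimizes a target of the form T = w × (misfit to diffraction) + (departure from restraints). The second term enforces the supplied bonds, so tidy geometry cannot prove identity.

3. Trouble therefore arises when the irradiated species differs from the supplied one. Limited evidence suggests that quinoline N-oxides can rearrange during collection, moving oxygen from nitrogen to carbon. Their oxygen must be located from omit density.

4. This fragment was a 2-quinolone from the start. It has no N–O bond to rearrange, and oxygen density on carbon is exactly what its synthesis predicts.

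The ordinary procedure thus holds. She should generate lactam restraints, with C=O near 1.24 Å, fit the fragment, refine, inspect the residual density and deposit the supplied compound.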